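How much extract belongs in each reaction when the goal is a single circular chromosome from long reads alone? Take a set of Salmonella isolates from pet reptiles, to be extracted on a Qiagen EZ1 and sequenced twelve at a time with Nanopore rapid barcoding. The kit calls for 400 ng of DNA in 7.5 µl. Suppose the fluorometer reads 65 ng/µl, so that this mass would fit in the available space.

Reaching 400 ng would take about 6.2 µl of raw eluate, over four-fifths of the sample volume. Reads arise from DNA that a transposase has cut and tagged, and that enzyme meets everything in the eluate. For concentration c and volume v, the DNA supplied is c × v, while the dose of accompanying substances also rises with v.

Two bounds follow. First, more than 2 µl of EZ1 eluate inhibits the preparation, a boundary drawn from bench experience alone. Hence v is 2 µl, and water makes up the other 5.5 µl.

Second, 2c must be sufficient for assembly. About 125 ng of unpurified DNA can close a Salmonella chromosome, as established for Heidelberg with SQK-RBK004 and R9.4.1. This corresponds to c of roughly 63 ng/µl. Only an extract far below that needs a 1× AMPure cleanup into water, after which up to 400 ng can go in.

Here 2c is 130 ng. Skip the cleanup, add 2 µl of extract to 5.5 µl of water, and proceed to barcoding.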